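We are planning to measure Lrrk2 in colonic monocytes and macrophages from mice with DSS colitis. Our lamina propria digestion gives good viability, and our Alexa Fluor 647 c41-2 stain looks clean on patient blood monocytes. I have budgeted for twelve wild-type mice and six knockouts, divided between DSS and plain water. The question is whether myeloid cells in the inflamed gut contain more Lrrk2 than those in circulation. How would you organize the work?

Mouse macrophages contain only about one-fifth as much LRRK2 as human macrophages, at least in culture. Your patient samples therefore cannot assure you that wild-type mice will stain above background, and switching antibodies may not help.

Make your measurement group the BAC transgenic line JAX 012466, which overexpresses normal mouse Lrrk2 from its own promoter and has roughly human levels in macrophages. Retain knockouts in both treatment arms and include a few nontransgenic littermates.

Begin with spleen, choosing the antibody concentration that best distinguishes transgenic from knockout live CD45-positive, CD11b-positive cells. Next, pilot your colon digest with all three genotypes, since support for this approach is thin and comes from other tissues. Littermates that overlap knockouts while transgenics stand clear indicate endogenous protein below your detection limit.

In the main experiment, exclude neutrophils with Ly6G. Subtract the knockout median from the transgenic median for each population, tissue and treatment, then compare colon with blood within animals. Label the results as overexpression, which could affect the colitis itself. If native amounts are essential, immunoblot sorted cells.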